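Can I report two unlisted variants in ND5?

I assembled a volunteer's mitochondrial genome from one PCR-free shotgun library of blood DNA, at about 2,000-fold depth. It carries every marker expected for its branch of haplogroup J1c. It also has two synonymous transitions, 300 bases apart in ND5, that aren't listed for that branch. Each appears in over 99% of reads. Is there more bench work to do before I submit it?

Best answer: No, the usual read checks are enough. Confirm that both calls have good base and mapping quality, appear on both strands, and are not confined to read ends. If they pass, report them as private variants on a J1c background.

Neighboring surprises deserve more work when a genome has been stitched together from separately amplified fragments. One tube may then hold another person's DNA, and the odd fragment can even be the only one from the intended donor. Repeating it alone would leave the rest untested, so you would re-amplify both it and at least one majority fragment from the original extract.

Your sequence, however, comes from one shotgun library. ND5 never sat in a tube of its own, so there was no step at which it could be exchanged independently of the other genes. Contamination of that library would tend to give mixed bases wherever the two people differ, all around the molecule. Two nearly fixed synonymous changes alongside a complete set of expected markers are ordinary variation. Go ahead and submit.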